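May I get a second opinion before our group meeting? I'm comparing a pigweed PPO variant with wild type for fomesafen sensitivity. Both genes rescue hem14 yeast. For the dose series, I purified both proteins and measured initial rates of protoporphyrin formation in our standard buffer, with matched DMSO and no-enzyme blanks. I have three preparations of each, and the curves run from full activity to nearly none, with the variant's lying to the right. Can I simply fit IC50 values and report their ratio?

Dismissing this shift because fomesafen can fail in yeast would throw away a valid result. That concern applies when the readout is growth of intact cells. There, a herbicide has to reach its target, the medium's pH can alter its effect, and even hundreds of times the enzyme IC50 may leave wild type growing.

Your dose series used purified protein. No cell stands between inhibitor and enzyme, and both curves reach nearly complete inhibition. You have no reason to acidify the buffer or raise the doses, so go ahead with the usual analysis.

Subtract the no-enzyme rates and express activity relative to each preparation's DMSO control. Fit a four-parameter logistic curve against log concentration for every preparation, and inspect the residuals. Take the difference in mean log IC50 between variant and wild type, calculate its confidence interval with preparations as the replicates, and back-transform to obtain the ratio. Report it as reduced enzyme sensitivity to fomesafen under your stated buffer and substrate conditions.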